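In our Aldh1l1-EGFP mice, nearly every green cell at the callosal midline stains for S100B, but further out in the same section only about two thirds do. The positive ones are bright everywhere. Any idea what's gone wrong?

Probably nothing has gone wrong. S100B labels nearly all astrocytes at the mouse callosal midline, but a third or more can lack it in the lateral callosum, even in healthy animals. Aldh1l1 labels astrocytes more broadly, so your reporter shows the ones S100B misses. Poor fixation or antibody access would usually make the positive cells dimmer too, so bright cells beside negative ones suggest a real difference between populations.

Look first at where the negative cells sit. If they are scattered through the tract and look like ordinary astrocytes, they are probably just low in S100B. Young mice may have more, since it appears late in maturation. If moving outward takes you near the corner of the lateral ventricle, they may include subventricular zone stem cells and their progeny, which can carry EGFP but generally lack S100B.

The exact share may differ in your line, so compare the other hemisphere and two more animals. A symmetrical, repeatable pattern points to biology. While you're there, step through a z-stack, because EGFP is visible throughout the section while antibody may not reach the middle. If the negatives are all deep, try 0.3% Triton and 48 hours in primary.

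To confirm their identity, stain a neighboring section for GFAP or SOX9, adding Ki67 and doublecortin if they cluster near the ventricle, where both also mark progenitors. For counting, I'd use EGFP as the astrocyte marker, exclude the subventricular zone and report the S100B-positive fraction separately for midline and lateral callosum, sampling at fixed distances from the midline.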